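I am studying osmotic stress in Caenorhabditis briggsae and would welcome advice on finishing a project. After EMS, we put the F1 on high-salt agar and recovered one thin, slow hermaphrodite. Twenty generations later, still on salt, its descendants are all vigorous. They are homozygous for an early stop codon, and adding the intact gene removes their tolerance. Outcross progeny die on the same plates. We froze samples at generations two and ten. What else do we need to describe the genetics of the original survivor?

Your outcross progeny die, although they carry one copy of the stop allele, just as the F1 founder presumably did. Something else may have helped that animal. One possibility is a second heterozygous recessive loss of function in the same pathway. Salt would favor stop-codon homozygotes, which need no help, and a partner in an essential gene could then be bred out. Today's uniformity and rescue would reveal nothing about it.

Your priority is to thaw generation two and collect DNA promptly, before any backcrossing. Sequence it with the parent. Keep heterozygous missense, nonsense, splice and frameshift calls, even when their read fractions are low or later stocks lack them.

Next, reduce the candidates by mapping and make alleles in a clean background, balancing any that are lethal or sterile. At the original salt concentration, test each in double heterozygotes with the stop allele, beside both single heterozygotes. Score plenty of worms, since survivors may be as feeble as your founder. Partner loss is sparsely documented, so claim an interaction only if the double survives where the singles fail.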